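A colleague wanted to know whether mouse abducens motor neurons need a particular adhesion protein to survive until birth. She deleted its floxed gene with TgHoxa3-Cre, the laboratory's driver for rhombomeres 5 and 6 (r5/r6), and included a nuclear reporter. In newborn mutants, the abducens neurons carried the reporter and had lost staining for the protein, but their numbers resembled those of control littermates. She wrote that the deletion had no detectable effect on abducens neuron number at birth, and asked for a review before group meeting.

A population that survives a TgHoxa3-Cre deletion sometimes deserves a second look. The transgene acts in r5 and rostral r6 while sparing caudal r6. Neurons born in that spared region keep the floxed gene, so they can look normal even when they depend on it. For a caudal medullary group of unknown origin that lacked the reporter, the right response would be to repeat the cross with MafB-Cre, which reaches all of r6.

Her neurons are abducens motor neurons, however, and in the mouse these are established r5 derivatives. They arise well within the territory where her driver works. She also saw reporter expression and loss of the protein in the very cells she counted, so she is not borrowing evidence of recombination from a neighboring population. What happens in caudal r6 has no bearing on whether they lost the gene.

Her reading stands, and another driver is unnecessary. She should present the counts per animal, give the difference between genotypes with its confidence interval, and keep the conclusion as written.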